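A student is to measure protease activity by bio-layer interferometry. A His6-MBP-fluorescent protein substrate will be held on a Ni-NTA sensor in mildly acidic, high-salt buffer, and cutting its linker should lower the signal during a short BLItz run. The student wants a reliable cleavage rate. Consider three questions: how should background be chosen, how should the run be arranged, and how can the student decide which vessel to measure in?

A hasty correction using the first wash would make cleavage look too slow.

**1. How should background be chosen?** Near pH 5.5, signal falls in a first tube wash and stops falling in a following drop, so the early slope overstates reaction drift. Use a buffer blank and an inactive-enzyme control handled exactly like the sample, and confirm that both stay nearly flat.

**2. How should the run be arranged?** Load 14 µM substrate for 60 seconds in a 4 µL drop. Wash for 60 seconds in a 250 µL tube and 30 seconds in a 4 µL buffer drop, then digest in a 4 µL drop. Copy everything, since either the drop or the earlier loss of loose protein could explain the flattening.

**3. Which vessel is suitable?** Give one loaded sensor 60 seconds each in a tube, drop, fresh tube and fresh drop, without enzyme. Compare slopes, ignoring transfer jumps. If the second tube stays flat, use either. If the decline returns there and stops in the drop, choose drops.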